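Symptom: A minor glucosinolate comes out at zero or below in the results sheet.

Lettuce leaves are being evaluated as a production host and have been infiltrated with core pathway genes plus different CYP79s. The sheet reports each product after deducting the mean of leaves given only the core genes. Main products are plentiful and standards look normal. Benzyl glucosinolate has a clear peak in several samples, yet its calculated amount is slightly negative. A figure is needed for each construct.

Possible cause: The deduction removes background that those samples no longer contain. Host production can collapse when an active CYP79 is expressed, so even a peak smaller than the control's may belong entirely to the enzyme. Support for this is limited and comes from Nicotiana benthamiana, so verify it in lettuce.

Check: Infiltrate the candidates, the core-only control and a strongly active CYP79 that cannot use phenylalanine side by side. Hold the core genes and every strain's dose constant. If the unrelated enzyme lowers benzyl glucosinolate, the background is not fixed.

Remedy:

1. Restore the original concentrations, and list both controls, the detection limit and the core gene set beside them.
2. For sample mean M and core-only mean B, attribute between max(0, M − B) and M to the enzyme. This excludes sampling error and assumes that host production has not increased.
3. Settle important cases by measuring oxime formation in microsomes supplied with phenylalanine only.

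Extra replicates will not remove the bias, and the unrelated enzyme cannot serve as a substitute blank. Resume deducting only if the background proves stable.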